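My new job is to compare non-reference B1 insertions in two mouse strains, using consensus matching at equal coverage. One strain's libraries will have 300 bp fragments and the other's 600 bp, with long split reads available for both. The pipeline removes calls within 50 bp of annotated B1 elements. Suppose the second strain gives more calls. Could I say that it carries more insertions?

The distance my evidence can span differs between the groups, while the excluded margin stays fixed. Whenever a measurement reaches past its guard zone, known objects can register as new ones, and a longer reach may let more through. A guard based on names also overlooks similar objects filed elsewhere.

For human Alu, ordinary pairs entering reference copies cause the first error, and copies of the ancestral 7SL RNA cause the second. B1 also descends from 7SL, so I suspect both here. Longer fragments could pass for a strain difference, and 7SL calls could inflate either total.

Before interpreting counts, I'll exclude all candidates within 200 bp of 7SLRNA annotations. For pair-only calls, I'll pad B1 copies by one fragment length, using the longer library's upper percentile for both strains so that I compare the same territory. Long, uniquely anchored split reads can skip that wide mask. These are borrowed widths, so I'll plot call density against distance to B1 and 7SL, by strain and evidence type, and extend them if an excess remains.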